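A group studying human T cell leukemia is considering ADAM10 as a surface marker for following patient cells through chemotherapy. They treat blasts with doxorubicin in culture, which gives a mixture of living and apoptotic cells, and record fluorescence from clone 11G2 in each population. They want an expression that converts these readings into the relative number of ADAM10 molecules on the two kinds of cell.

Measure surface ADAM10 by a route that does not depend on the 11G2 epitope. The need follows from how fluorescence is produced.

Write the signal as S = B + kNa, where B is background, k is signal per bound antibody, N is the number of surface molecules and a is the fraction the antibody can bind. Subtracting background and dividing cancels k:

R = (S_apoptotic − B_apoptotic) / (S_live − B_live) = (N_apoptotic / N_live) × (a_apoptotic / a_live).

Thus R measures abundance only if accessibility is equal. Yet 11G2 staining can nearly disappear from apoptotic T cells while ADAM10-dependent shedding grows, probably because exposed phosphatidylserine draws the epitope down to the membrane. Isotype controls estimate B and beads calibrate k, but neither supplies a. One equation is left with two unknown ratios, which these steps separate.

1. Sort intact annexin V-positive and annexin V-negative blasts, checking caspase status in aliquots.
2. Treat equal numbers with membrane-impermeant biotin on ice, quench, lyse and collect on streptavidin. Immunoblot mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls. The band ratio estimates N_apoptotic / N_live.
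3. Validate an antibody to another extracellular epitope against that ratio and knockout cells.
4. Stain cold, unfixed blasts with each antibody in parallel, adding fixable viability dye and annexin V in calcium-containing buffer. Check interference in a tube lacking annexin V. Then fix, permeabilize and stain active caspase-3.
5. Calculate both R values from dye-excluding cells.

The validated antibody's R is the requested abundance ratio, and R_11G2 / R_validated estimates relative accessibility. A quotient far below one supports masking. A quotient near one, with both ratios reduced, supports true surface loss.

Masking rests on indirect evidence, and abundance has not been shown to stay constant, so neither ratio can be assumed for these blasts. The existing readings alone leave abundance undetermined.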